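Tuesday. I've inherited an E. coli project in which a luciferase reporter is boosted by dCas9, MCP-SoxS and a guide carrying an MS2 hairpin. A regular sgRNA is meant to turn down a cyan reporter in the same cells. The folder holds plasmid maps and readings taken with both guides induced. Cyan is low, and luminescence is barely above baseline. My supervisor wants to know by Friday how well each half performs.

A rushed report would blame the activating spacer. Yet the regular sgRNA may be hogging dCas9, which it could do even with no target. I'll rebuild the cyan guide with the activator's MS2 scaffold so they compete evenly. Its site stays downstream of the promoter, where bringing SoxS along shouldn't stop repression. Other labs don't always see this interference, so I'll compare targetless guides in both formats. Light loss with only the regular one would support my suspicion. Then I'll remeasure both reporters, making sure cyan still drops.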